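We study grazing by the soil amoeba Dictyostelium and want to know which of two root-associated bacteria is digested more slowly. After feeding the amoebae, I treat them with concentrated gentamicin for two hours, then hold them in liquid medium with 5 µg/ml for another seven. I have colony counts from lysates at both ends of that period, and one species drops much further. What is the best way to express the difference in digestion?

Use final counts divided by baseline counts, but get them from a run without the holding dose. Amoebae drink their medium, so gentamicin could be killing the more sensitive species inside them and mimicking digestion. Verify that your short treatment kills both species, wash three times, sample the baseline, and switch to antibiotic-free medium. Plate the surrounding liquid early, midway and at harvest, checking that it contains few bacteria relative to the lysate. This concern comes mainly from macrophages, so measure its size in amoebae with parallel wells containing gentamicin.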